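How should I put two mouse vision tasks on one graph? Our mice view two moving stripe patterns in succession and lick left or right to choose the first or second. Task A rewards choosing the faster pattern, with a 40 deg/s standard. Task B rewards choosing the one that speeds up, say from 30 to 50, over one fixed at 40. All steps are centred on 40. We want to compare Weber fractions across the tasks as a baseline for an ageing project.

Use (test speed − 40)/40 for A and (end speed − 40)/40 for B. Your example belongs at 0.25.

You might be inclined to put it at 20/40 = 0.50, or even 20/30 = 0.67. But imagine a mouse that simply carries its rule over from A and chooses whichever pattern was faster at the end. It is discriminating 50 from 40, exactly as before. Those larger numbers would give it a deficit before it had aged a day.

Refit both psychometric curves on the axes above and read them at a common accuracy. Then calculate B's threshold over A's within each animal, with a confidence interval. Our imaginary mouse scores 1. A mouse that compares how much each pattern changed scores about 0.71, if its speed estimates have equal, independent Gaussian noise. Values reliably above 1 point to an extra difficulty with B. You can show total step sizes too, in a separate, labelled panel.

Be careful about inferring strategy, since matching thresholds do not prove that mice compare endpoints. If your project concerns seeing the step itself, vary the two patterns' base speeds enough to make endpoints useless.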